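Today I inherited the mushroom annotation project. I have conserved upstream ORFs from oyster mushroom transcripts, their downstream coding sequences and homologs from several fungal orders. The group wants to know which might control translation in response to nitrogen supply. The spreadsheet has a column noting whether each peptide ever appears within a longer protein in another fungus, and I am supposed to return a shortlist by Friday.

Filtering on that column would be quick, but it treats one fused isoform the same as universal fusion. Genuine plant regulators can appear fused in roughly a quarter of homologous transcripts, even in remote relatives. I need proportions and a fungal benchmark.

I will search RefSeq transcripts by tBLASTx, allowing E up to 2000 for these short queries. Each hit must also match the main ORF at E below 0.1, in frame within its largest ORF. A uORF match inside that ORF, whatever the frame, counts as fused, and anything else is separate. Wherever I have ten or more transcripts, I can compute fused / (fused + separate).

I cannot assume the plant cutoff of 0.3 transfers. I will first score known fungal regulators, including the arginine attenuator peptide, and make sure my threshold keeps them.

Survivors still need the same region conserved in three orders, median pairwise Ka/Ks under 0.5 with one sequence per order, and a check of protein and splice records. Those just beneath my threshold get marked "unresolved, worth testing". I have no error rate for this filter, so reporters must establish function.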